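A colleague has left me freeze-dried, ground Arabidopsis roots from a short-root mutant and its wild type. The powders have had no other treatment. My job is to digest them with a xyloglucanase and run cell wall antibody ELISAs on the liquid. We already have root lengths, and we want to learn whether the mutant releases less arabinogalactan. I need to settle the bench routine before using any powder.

Ordinarily I would boil the tubes to kill the enzyme, but that could remove much of the arabinogalactan signal I want, and rhamnogalacturonan-I with it. These glycans probably come down with attached proteins, so both genotypes might look misleadingly poor.

I will give the digests 5 minutes on ice, spin at 4,000 × g for 15 minutes at 4 °C, and filter cold through low-binding 0.2 µm units. Snap-frozen aliquots can wait at −80 °C. Since my question concerns release, I will thaw them on ice and coat at one dilution.

The warning rests on sparse evidence from grasses, so I must check roots myself. Each genotype gets replicate enzyme-free controls, heated and unheated. I will trust heat only for antibody groups where those agree within replicate variation.

My enzyme will also survive chilling. I will coat clarified control liquid containing soluble xyloglucan, with and without enzyme added at the last moment. If the signal drops, I will use heated aliquots for xyloglucan and unheated ones for pectins and arabinogalactans.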